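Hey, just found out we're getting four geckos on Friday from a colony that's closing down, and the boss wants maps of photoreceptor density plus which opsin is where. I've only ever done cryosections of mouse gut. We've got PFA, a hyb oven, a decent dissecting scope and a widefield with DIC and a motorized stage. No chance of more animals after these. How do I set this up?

I'd make retinal wholemounts, using one eye per gecko for DIC density maps and the other for opsin in situs. Ask whether the animals can be housed for a few weeks so you can do one first. Before Friday, confirm the species and euthanasia approval, and practise on spare mouse eyes.

- Dark adapt for two hours to help the pigment epithelium separate. After euthanasia, mark each eye dorsally before removal, then nick that spot and record left or right.

- Remove the spectacle if present, cornea, lens and vitreous. Fix eyecups in RNase-free 4% PFA in PBS overnight at 4 °C, then ease out the retinas and brush off the pigment.

- Keep density retinas in PBS with azide at 4 °C. Take the others through graded methanol to 100% and store at -20 °C, where they'll keep for months while you get probes.

- For density, make four or five radial cuts and mount photoreceptors up in 80% glycerol with a spacer. Image inner segments at 40x or 60x at about 200 evenly spaced sites, counting singles and doubles separately. Stubborn pigment can be bleached with 3% hydrogen peroxide in PBS.

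- For opsins, target LWS, RH2 and SWS1. Geckos lack the usual rod opsin, RH1, even though their cells often look like rods.

If your widefield has fluorescence, use HCR, which labels all three in one retina with hybridization at 37 °C. Send the supplier sequences from your species or its closest sequenced relative. Without fluorescence, I'd borrow a microscope. Chromogenic DIG riboprobes also work, but at one opsin per retina you'd have almost no replication.

Test the staining on pieces of one retina, including a no-probe control, before committing the other three. If wholemount labelling fails, oriented cryosections will still give you regional distributions. Photograph every mount whole before counting, and don't let a brush touch the photoreceptor surface more than necessary, because bald patches look like real low density.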